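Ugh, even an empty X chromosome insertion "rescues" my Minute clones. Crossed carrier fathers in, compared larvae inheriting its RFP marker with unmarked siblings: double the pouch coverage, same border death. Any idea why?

You're almost certainly comparing females with males. Fathers pass their X only to daughters, so your RFP larvae are female and their unmarked siblings are male. Minute clones tend to cover substantially more of the wing pouch in females, with similar border death, so sex alone could explain your rescue. The mechanism is unknown and may be a growth difference, so don't read it as stronger competition in males.

The quickest test is to repeat the cross using fathers from the same background without the insertion, and sex the larvae by their gonads (large, clear ovals in the posterior fat body of males). If daughters still have double the coverage, the insertion is innocent. Run neutral clones alongside: I'd expect no sex difference there, and one would suggest unequal induction.

In that case, check whether hs-FLP or any other component is X-linked. Daughters also receive everything else on the paternal X, so an extra FLP copy there could raise induction, and dosage compensation can make transgene expression differ between sexes. An autosomal hs-FLP removes the FLP dosage problem, but expect the Minute sex difference to remain.

For the real experiment, compare daughters of candidate fathers with daughters of empty-insertion fathers, using the same landing site and heat-shock batch. Alternatively, use heterozygous carrier mothers, which gives marked and unmarked siblings of each sex, and compare within sex. Only if the rescue survives within one sex would I suspect the insertion site or linked background. Any earlier rescues scored this way need the same check.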